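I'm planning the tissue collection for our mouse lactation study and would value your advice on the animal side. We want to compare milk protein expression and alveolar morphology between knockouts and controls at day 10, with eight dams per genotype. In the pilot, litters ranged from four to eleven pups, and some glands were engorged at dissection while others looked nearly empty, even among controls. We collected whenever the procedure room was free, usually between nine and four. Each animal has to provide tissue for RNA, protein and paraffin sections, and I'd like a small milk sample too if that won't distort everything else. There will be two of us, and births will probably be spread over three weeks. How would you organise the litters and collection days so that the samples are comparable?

Standardise litter size and time since suckling, since milk accumulation probably explains much of your pilot variation.

- Check for births each morning, call that day 1, and house dams individually.
- On day 2, adjust litters to six pups. Ideally, give every dam age-matched wild-type foster pups from extra timed matings, which removes pup genotype effects. Weigh litters daily.
- On day 10, remove pups at 08:00, return them at 11:00, and collect after an hour of observed nursing. Weigh them before and after feeding, and stagger dams by 45 minutes.
- Book the room now, including weekends, and intersperse genotypes across the three weeks.

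Have one person dissect while the other processes coded samples. Remove the lymph node from one fourth gland and snap freeze separate pieces for RNA and protein. Spread the opposite gland on card and fix it in neutral buffered formalin for 24 hours.

Milking usually requires oxytocin, which contracts alveoli in every gland, so take milk from all dams on day 7 or 8 under your approved protocol. Separate pups for three hours, give about 1 to 2 IU intraperitoneally, and milk only thoracic glands under isoflurane. If you need day 10 milk, use a separate cohort.

Finally, extract and embed samples in batches containing both genotypes.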